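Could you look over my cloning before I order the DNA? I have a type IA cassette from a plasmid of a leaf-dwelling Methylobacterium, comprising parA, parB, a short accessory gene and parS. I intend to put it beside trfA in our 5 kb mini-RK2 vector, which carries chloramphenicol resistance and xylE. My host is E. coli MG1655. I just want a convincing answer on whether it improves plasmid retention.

Change the design first. ParB can spread from parS into neighboring DNA, and if it silences trfA, a functional cassette could appear dead.

Order the insert as a symmetric, high-affinity lac operator, a cloning site, all three genes with their promoter, parS, another cloning site and a second such operator. Keep oriV, trfA, the resistance gene and xylE outside.

Then add lacIq to the vector, which is the step you must not skip. Bound LacI is what stands in ParB's way, and MG1655 makes very little. With operators alone, you could lose the plasmid from most cells within 20 generations even if your cassette works. Keep IPTG and lactose out, as they release the repressor.

Check that your empty vector really is lost quickly, because some mini-RK2 plasmids are very stable. Next, passage three cultures each of empty and cassette vectors, with and without lacIq. Score the XylE-positive fraction on nonselective plates at 0, 20 and 40 generations, confirm it by replica plating, and measure copy number by qPCR. Experience with this design is slim, so keep all four constructs. Improvement only with lacIq would suggest that spreading was hiding partition activity.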